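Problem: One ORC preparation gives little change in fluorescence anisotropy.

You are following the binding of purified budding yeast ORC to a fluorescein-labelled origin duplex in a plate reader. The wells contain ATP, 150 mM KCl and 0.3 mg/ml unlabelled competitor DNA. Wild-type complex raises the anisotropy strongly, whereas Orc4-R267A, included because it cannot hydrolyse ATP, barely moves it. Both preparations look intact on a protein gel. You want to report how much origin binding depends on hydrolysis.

The likely cause is a binding defect in the mutant. Orc4-R267A footprints normally with little salt and competitor, but in gel shifts using a buffer like yours, ATP improves wild-type binding about sevenfold and does nothing for the mutant. The gap between your wells therefore cannot be assigned to hydrolysis.

1. Most importantly, run wild-type ORC with ATPγS beside wild-type ORC with ATP. This suppresses hydrolysis without altering the protein, and you should expect similar binding. ATPγS is slowly hydrolysed, so measure turnover if plates incubate for long.

2. Test both proteins in your buffer with ATP, ATPγS and no nucleotide. Treat the nucleotide-free mixtures with apyrase before ORC goes in. Add an Orc1 Walker A mutant as a reference for defective ATP binding, and a duplex with a disrupted ORC site to check specificity.

3. Convert each anisotropy, r, to a bound fraction using (r − r_free)/(r_bound − r_free), where r_free and r_bound belong to free and saturated probe. This assumes that binding leaves the dye's brightness unchanged. Normalise to wild type with ATP on that plate.

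4. For each protein, divide binding with ATP by binding without it. Below saturation, a value near one means stimulation has been lost.

5. Compare the two blocks. If the mutant fails where wild type with ATPγS succeeds, do not blame lost hydrolysis.

6. If you continue to helicase loading, titrate ORC and salt, including 250–350 mM potassium glutamate. Gentle buffers, and possibly crowded DNA on beads, can hide weak binding. ATPγS cannot single out ORC there, because it also inhibits Cdc6 and Mcm2–7.

The yeast evidence rests on one origin, and buffer effects have not been separated from assay format, so let step 2 decide whether the mutant is usable in your instrument. Matching anisotropies also do not establish matching dissociation rates.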